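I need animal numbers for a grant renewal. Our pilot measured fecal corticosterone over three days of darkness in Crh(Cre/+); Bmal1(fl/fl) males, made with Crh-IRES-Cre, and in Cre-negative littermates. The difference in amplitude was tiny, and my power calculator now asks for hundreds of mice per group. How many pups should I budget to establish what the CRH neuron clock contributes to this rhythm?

Do not take the effect size from that pilot, because it probably contained no knockouts. With one Cre copy, BMAL1 persists in paraventricular CRH neurons and corticosterone cycles normally. Larger groups cannot repair that.

Budget for Crh(Cre/Cre); Bmal1(fl/fl) males, bred by intercrossing Crh(Cre/+); Bmal1(fl/fl) mice and identified by genotyping both Crh alleles. Expect about eight pups per male knockout. Add a Crh(Cre/Cre); Bmal1(+/+) group to test for knock-in side effects, since retreating to one copy would forfeit the deletion.

Define amplitude as mean corticosterone at circadian times 10–18 over the mean at 22–6, averaged across days for each mouse. Plan provisionally for it to fall by about half. For 80% power at a two-sided 5% level, you need roughly 16 × (SD/difference)² mice per group, using the between-mouse SD from your controls. Add a margin, because knockouts may vary more.

This expectation rests on little evidence, and other labs' experience is mixed. Before committing the budget, co-stain CRH and BMAL1 in a few floxed mice of each Cre dose.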